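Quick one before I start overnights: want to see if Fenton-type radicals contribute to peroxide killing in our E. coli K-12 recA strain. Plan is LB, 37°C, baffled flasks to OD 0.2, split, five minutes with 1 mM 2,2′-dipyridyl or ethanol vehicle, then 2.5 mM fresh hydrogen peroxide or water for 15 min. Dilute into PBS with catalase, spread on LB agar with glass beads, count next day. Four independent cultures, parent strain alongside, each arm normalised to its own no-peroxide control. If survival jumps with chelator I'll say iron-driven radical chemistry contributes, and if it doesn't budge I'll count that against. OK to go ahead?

Peroxide has to survive the medium, enter the cell and meet ferrous iron before Fenton chemistry can cost us a colony. LB and cellular catalases will consume some, but at OD 0.2 a fresh 2.5 mM dose should provide substantial exposure over 15 minutes. A recA strain repairs the resulting DNA damage poorly, so we should have plenty of killing to rescue, with the parent showing how much depends on repair.

Does the chelator reach the relevant iron in time? Dipyridyl crosses membranes readily and binds loose ferrous iron. LB contains roughly 10 to 20 µM iron, so even at three ligands per iron, 1 mM leaves a large excess. Five minutes should suffice, and the chelator stays present during the challenge. It does not appreciably consume peroxide itself, so protection is unlikely to reflect a smaller dose.

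We should also ask whether it could protect by another route. Prolonged iron starvation slows growth and changes gene expression, but this short pretreatment limits both, and the chelator-only control accounts for changes in viable count. Ethanol can scavenge hydroxyl radicals, but it is matched between arms and competes poorly for radicals formed right beside DNA.

Then we follow the cells onto the plate. Dilution removes the chelator's protection, so leftover peroxide could restart killing, but catalase in the diluent removes it at the same step. Carried-over dipyridyl disperses into the agar and should be too dilute to hinder growth. The naturally poor plating efficiency of recA cells largely cancels when each arm is normalised to its own control.

Go ahead as planned. I am fairly confident that the risk of a misleading result is low. A survival jump would support a contribution from iron-driven radical chemistry, and unchanged survival alongside clear killing in the vehicle arm would reasonably count against it under these conditions.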